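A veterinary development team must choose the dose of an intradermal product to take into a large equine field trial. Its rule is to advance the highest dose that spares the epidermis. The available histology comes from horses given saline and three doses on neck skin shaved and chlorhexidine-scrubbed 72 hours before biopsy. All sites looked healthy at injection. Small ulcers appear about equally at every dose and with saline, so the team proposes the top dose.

**1. Does matching saline show that the top dose meets the rule?**

No, it does not. Shaving and scrubbing can produce microscopic ulcers and inflammation that persist for days in outwardly normal horse skin. With the reference already injured, damage from a dose may go unseen. These slides neither implicate the product nor establish any dose as safe for the epidermis.

**2. What should happen before a dose is chosen?**

The team should pilot gentle clipping, with shaving deferred until immediately before sampling, and verify this untested approach under the microscope. Waiting an extra day is unreliable because healing time is unknown. It should then repeat the dose series with uniform preparation, adding untouched skin, prepared skin left uninjected, and vehicle-only animals. The epidermis should be scored blind and separately from each dermal layer.

**3. How do the new slides determine the dose?**

If controls are intact, advance the highest dose showing no excess epidermal injury within horses. If uninjected, saline and product sites are all similarly ulcerated while untouched skin is sound, preparation is the likely cause and the choice remains unsupported.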